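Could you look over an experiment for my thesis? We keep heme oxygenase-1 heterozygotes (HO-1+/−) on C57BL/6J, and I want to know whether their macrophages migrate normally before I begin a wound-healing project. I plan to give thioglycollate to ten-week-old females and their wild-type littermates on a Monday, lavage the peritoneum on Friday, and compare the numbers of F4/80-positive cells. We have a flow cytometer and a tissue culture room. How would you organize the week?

Change Friday's plan, because that count will look normal in this line despite a real defect. HO-1+/− macrophages migrate less in transwells, both unstimulated and toward MCP-1 or VEGF. Slower arrival and slower departure might offset each other in the animal, or thioglycollate might recruit too strongly for a partial defect to show, but neither explanation is proven.

1. On Monday, inject 1 mL of 4% thioglycollate intraperitoneally. Allow for two treatment groups within each genotype.
2. On Friday, give one group 1.25 µg lipopolysaccharide (LPS) in 250 µL intraperitoneally, and give the other the same volume of PBS.
3. Four hours later, lavage and count F4/80-positive cells. Expect LPS to lower the count substantially in wild type, with no clear fall in the heterozygotes.
4. For each genotype, calculate the fall as the mean PBS count minus the mean LPS count. Compare the two falls directly, for example through the genotype-by-treatment interaction in a two-way ANOVA. A significant fall in only one genotype does not establish that they differ.
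5. Regardless of that result, prepare macrophages that have never been exposed to LPS. Use adherence-purified cells from the PBS groups, or elicit a separate batch with 3 mL of 3% thioglycollate.
6. Put 100,000 live cells in serum-free medium with 0.5% BSA into each transwell insert with 5 µm pores. Set up lower wells with and without 10 ng/mL MCP-1 for both genotypes.
7. After 18 hours, count the cells on the underside of each membrane.

The transwell matters because a missing fall after LPS, although likely to reflect slow emigration, could instead come from a weaker LPS response, with less adhesion or cell death. Report the LPS result as a difference in cell loss from the lavage, and base your statement about motility on the transwell.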